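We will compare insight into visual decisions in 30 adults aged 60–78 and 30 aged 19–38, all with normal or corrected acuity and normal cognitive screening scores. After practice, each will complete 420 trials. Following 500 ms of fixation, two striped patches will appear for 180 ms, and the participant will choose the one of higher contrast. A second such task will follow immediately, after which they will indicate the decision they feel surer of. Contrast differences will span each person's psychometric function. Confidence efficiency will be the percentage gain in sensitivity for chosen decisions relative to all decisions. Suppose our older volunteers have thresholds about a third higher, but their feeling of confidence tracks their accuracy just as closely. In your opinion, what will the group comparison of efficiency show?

The signal begins as a contrast difference, becomes noisy sensory evidence, and yields a choice and a feeling of confidence. Older eyes lose more at this first step, which might seem to penalise them. However, contrast differences span each person's own psychometric function, so both groups face comparable difficulty. A threshold a third higher then multiplies both chosen and overall sensitivity by 0.75, and that factor cancels in the percentage gain.

The first feeling of confidence must next survive the second decision. Some could fade here, and poorer memory would then resemble poorer insight. Only a single impression needs keeping, though, for roughly two or three seconds, while the patches themselves can be forgotten. To lose a fifth of the gain, older participants would have to forget and guess on roughly one trial in five more than younger ones. That is unlikely in practised, cognitively screened adults with so light a load, although a slight cost is possible.

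Finally, the less certain decisions are left out of the chosen set. If confidence tracks accuracy equally well, this sorting enriches both groups' sets equally.

The comparison should therefore show similar confidence efficiency, with positive gains in both groups, despite the older adults' lower absolute sensitivity.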